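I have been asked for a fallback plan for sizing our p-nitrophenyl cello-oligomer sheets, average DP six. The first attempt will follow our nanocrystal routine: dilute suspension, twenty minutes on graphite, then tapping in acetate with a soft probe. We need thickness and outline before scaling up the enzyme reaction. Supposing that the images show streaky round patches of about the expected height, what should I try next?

I could change the probe or remake the batch, but both retries would keep one untested assumption, that the surface merely holds the sample still. Small assemblies may reorganise when they land, and a surface may also collect one population from a mixture. In either case, repeating the work on that surface would reproduce the same misleading picture.

My surface is graphite, and this material is known to appear there as soft circles, about 200 nm across, that the tip follows badly. The reason isn't settled. Their height, about 3.5 nm, is close enough to the 4 nm of sheets on mica that I might trust the image and reject a good synthesis.

So the next thing to try is the same batch on freshly cleaved, untreated mica, and I would do better to start there. I won't assume that our brief, dilute adsorption transfers, since it is untested. I'll spread 60 µL of a 4 mg/mL aqueous suspension over about 1 cm², air-dry for 16 hours, rinse, and rehydrate in 50 mM sodium acetate, pH 5.0. Tapping at low force, I'll look for isolated, flat sheets whose edges survive a second scan, and measure only those.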